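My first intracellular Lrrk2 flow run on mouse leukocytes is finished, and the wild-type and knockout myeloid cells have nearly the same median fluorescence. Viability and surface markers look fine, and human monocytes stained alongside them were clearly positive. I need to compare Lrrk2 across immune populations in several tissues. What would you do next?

Most people would try another clone, but the likelier trouble is too little protein. Cultured mouse macrophages carry around a fifth of what human ones do. Get BAC transgenics overexpressing wild-type mouse Lrrk2 from the native promoter (JAX 012466), which reach near-human amounts. Stain them beside knockouts and nontransgenic littermates, subtracting the knockout median population by population. This remedy is not widely tested, so read the controls carefully. If only transgenics separate, measure in them and state that they overexpress. If nothing separates, revisit your staining. Use immunoblots when native levels are essential.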